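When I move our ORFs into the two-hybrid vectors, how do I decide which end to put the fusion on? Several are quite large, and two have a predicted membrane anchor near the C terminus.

Put the DNA-binding or activation domain on the N terminus by default, as in standard Gal4 vectors such as pGBKT7 and pGADT7. Switch ends when the protein needs a free N terminus for binding.

1. For the two anchored proteins, keep the N-terminal fusion and end the ORF a few residues before the hydrophobic segment. An anchor can keep the fusion out of the nucleus whichever end you tag. Remove any signal peptide too.
2. For the large ORFs, try full length, but above roughly 800 to 1,000 residues also make overlapping fragments, cutting between domains predicted by AlphaFold.
3. Clone each as both bait and prey, since many interactions appear in only one direction.
4. Before screening, test each bait against empty prey vector and check expression by western blot. If a bait autoactivates HIS3, titrate 3-AT from about 1 to 25 mM or use it as prey.

If an expressed construct misses a known partner, try a C-terminal fusion. With Gateway cloning, making entry clones with and without a stop codon now keeps that option easy.

If binding needs the membrane, use split-ubiquitin with the anchor intact. The tag must face the cytosol, which means the N terminus for a tail-anchored protein. Extracellular or luminal domains, including GPI-anchored ones, are better tested as secreted proteins in a binding assay.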